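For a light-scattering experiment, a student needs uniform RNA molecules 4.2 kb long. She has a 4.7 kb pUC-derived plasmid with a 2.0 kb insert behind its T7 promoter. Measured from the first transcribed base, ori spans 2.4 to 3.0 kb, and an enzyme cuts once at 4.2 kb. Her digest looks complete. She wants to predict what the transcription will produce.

Normally one equates RNA length with promoter-to-cut distance, but that assumes every polymerase finishes. The pUC origin can stop a fraction p, roughly half, although this may vary with orientation and conditions.

Thus N starts give Np RNAs ending between 2.4 and 3.0 kb, and only N(1 − p) reaching 4.2 kb. Excluding the origin requires added DNA of length x satisfying 2.4 + x ≥ 4.2. She should insert at least 1.8 kb between promoter and origin, end the template at 4.2 kb, and check DNase-treated RNA on a denaturing gel for other stops.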